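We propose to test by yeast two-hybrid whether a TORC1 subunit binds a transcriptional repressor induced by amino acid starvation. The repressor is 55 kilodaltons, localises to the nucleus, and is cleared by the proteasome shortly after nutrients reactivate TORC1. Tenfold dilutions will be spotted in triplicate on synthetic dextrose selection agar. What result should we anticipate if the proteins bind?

The proposal treats colony formation as a measure of binding alone, although it also requires that both partners remain present. A measure with an unstated prerequisite underreports whatever it was meant to detect. In rats recovering from spinal injury, time on a rotating rod reflects cooperation as well as strength, so a capable animal that won't try is recorded as helpless.

The prerequisite here is survival of the repressor in fed cells. I would anticipate faint growth or none even if binding is real, probably because the medium keeps triggering degradation. All three replicates could agree, and the authors would abandon a correct hypothesis.

I would not fall back on rapamycin. It can stabilise such proteins at 200 ng/mL, but that arrests growth, lower doses may not protect them, and it perturbs this bait. I recommend inhibiting the proteasome directly, with agar containing 75 µM MG-132, 0.5% DMSO and 0.003% SDS for uptake. A standard strain can grow on this in three days at 30°C, though evidence for the method is slender. Include plates without the inhibitor, and require the pair to outgrow a negative control under selection while growing comparably without selection.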